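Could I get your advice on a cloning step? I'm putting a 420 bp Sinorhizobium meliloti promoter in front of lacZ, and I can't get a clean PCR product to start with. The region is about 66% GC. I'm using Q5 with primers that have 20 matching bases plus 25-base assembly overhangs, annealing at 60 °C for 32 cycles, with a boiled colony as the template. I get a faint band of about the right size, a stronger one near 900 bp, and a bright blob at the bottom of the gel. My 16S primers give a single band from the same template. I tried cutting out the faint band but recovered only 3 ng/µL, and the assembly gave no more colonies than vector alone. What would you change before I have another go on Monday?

My best bet is mispriming and primer dimers, encouraged by the GC-rich template and long tails. I'd make these changes together:

- Add Q5 High GC Enhancer at 1×, or 3% DMSO.
- Run a 62 to 72 °C annealing gradient, with 15 seconds of extension and 30 cycles.
- Use about 10 ng of purified genomic DNA per 50 µL.
- Halve the primers to 0.25 µM, and set up on ice or use hot-start enzyme.

Check the primers for dimers and second genomic sites today, and order tailless versions as a fallback. You can amplify with those, gel-purify, then add the overhangs in 10 to 15 cycles.

Your 3 ng/µL eluate is also worth reamplifying at 1:100. If nothing works, have the fragment synthesised with its overhangs.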